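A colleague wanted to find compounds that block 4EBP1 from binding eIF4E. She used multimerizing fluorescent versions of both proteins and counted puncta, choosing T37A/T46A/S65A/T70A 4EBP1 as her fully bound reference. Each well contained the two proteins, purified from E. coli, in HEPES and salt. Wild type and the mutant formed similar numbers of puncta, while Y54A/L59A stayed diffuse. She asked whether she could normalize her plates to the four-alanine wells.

Her normalization is sound. This mutant becomes a doubtful reference in living cells, where it can gain further puncta upon mTORC1 inhibition, probably because other sites lose phosphate. Labs disagree on that effect, so a cellular version would need its own Torin1 check. Her wells, however, hold bacterially made proteins with no kinase or ATP. Nothing is there to phosphorylate the remaining serines and threonines, and replacing them would gain her nothing. She should proceed with the four-alanine wells as the bound reference and Y54A/L59A as background.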